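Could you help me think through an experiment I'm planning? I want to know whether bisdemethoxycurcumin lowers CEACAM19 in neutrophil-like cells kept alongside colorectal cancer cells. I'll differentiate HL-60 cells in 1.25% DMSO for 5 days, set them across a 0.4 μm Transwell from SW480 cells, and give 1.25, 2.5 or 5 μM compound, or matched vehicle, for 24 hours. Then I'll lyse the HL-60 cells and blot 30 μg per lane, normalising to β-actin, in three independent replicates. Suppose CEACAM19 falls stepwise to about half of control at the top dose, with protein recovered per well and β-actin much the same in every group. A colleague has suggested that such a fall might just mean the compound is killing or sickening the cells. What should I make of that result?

If I imagine this conclusion turning out wrong, I first look for injury that the controls missed. Equal β-actin tells me little, because loading 30 μg per lane largely guarantees it. Protein recovered per well is more informative: if half the cells had disintegrated or been lost, it should have fallen. It didn't, so substantial cell loss is a poor explanation.

What that measurement can't see is a cell that is intact but stressed or entering apoptosis, which differentiated HL-60 cells eventually do anyway. For death alone to halve CEACAM19, roughly half the cells would have to lose all of it while retaining their actin and bulk protein. Alternatively, a broad slowdown in translation could deplete a short-lived protein first. I can't strictly exclude either, but 1.25–5 μM for 24 hours is a mild exposure, with marked curcuminoid toxicity generally expected at roughly ten micromolar and above. I would also expect injury that widespread to leave some mark on recovery at the top dose. The DMSO pretreatment and vehicle are shared across groups, so they don't explain a stepwise decline.

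I would therefore read this as a real, dose-dependent reduction of CEACAM19 in the HL-60 cells, to about half at 5 μM, with general toxicity an unlikely cause. Annexin V staining of a parallel well would answer your colleague directly, but I see no reason to redesign the experiment. I would describe the effect as occurring in co-culture, since the compound reaches both cell types and could act through the SW480 cells.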